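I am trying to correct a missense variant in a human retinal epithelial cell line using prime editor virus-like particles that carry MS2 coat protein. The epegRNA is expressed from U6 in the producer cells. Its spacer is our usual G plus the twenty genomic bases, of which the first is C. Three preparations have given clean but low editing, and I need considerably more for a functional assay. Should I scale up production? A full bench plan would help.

Most people would first make more particles and concentrate them harder. That may help, but it leaves each particle as poorly loaded as before. Your 21-nucleotide spacer is the better place to start. An epegRNA holds Cas9 less tightly than an ordinary guide does, and a protruding G probably weakens loading further and may slow nicking. With no ongoing expression in the recipient cells, the loss can be around three- to fivefold.

1. Shorten the spacer, which is the key change. Use just the 20 bases immediately upstream of the PAM, retaining the C. Also build G followed by positions 2–20, because U6 may not transcribe every starting base equally well.
2. Inspect the software output, cloning overhang and finished vector for any additional G.
3. Where the codons permit, encode silent substitutions near the correction to evade mismatch repair. Put one MS2 hairpin in scaffold stem-loop 2, as extras can reduce editing. Keep these features identical in all constructs.
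4. Make and concentrate three batches side by side, covering both 20-mers and the extended spacer.
5. Measure capsid by ELISA, and run a replicated dose series with equal particle numbers across designs.
6. Sequence the locus about three days later. Efficiency is the number of correctly edited reads without indels divided by the number of aligned reads. Rank designs below saturation, because a plateau conceals differences.
7. If editing stays low, transfect recipient cells with either guide plasmid or editor plasmid one day before adding particles. Rescue by the guide alone points to a guide shortage.
8. Check loading by RT-qPCR with primers spanning the spacer and 3′ extension, and divide by the ELISA particle count.

This spacer advice rests on a few loci in cultured cells. Your gain could be smaller, and either 20-mer could lead, so scale up only after comparing them.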